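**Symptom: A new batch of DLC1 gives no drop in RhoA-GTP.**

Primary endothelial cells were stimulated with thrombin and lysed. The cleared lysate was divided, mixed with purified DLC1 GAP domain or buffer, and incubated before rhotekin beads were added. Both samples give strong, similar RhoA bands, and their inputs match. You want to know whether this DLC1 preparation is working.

The standard check compares bound RhoA relative to input, and its weakness is that it discards location. That matters when DLC1 acts inside living endothelial cells, where it can inhibit basal Rho without lowering the total. Here the protein was added to cleared, mixed lysate. No basal compartment remains, and the enzyme meets the same pool that the beads sample. Trust the pull-down, which shows no detectable activity under these conditions, and troubleshoot normally.

1. Confirm that the bands are unsaturated and that GDP-loaded and GTPγS-loaded controls give low and high signals.
2. Check that the buffer contains free magnesium, which hydrolysis requires.
3. Inspect the preparation on a gel for degradation, and verify its concentration.
4. Vary the dose and incubation time, including a trusted batch if available. Match every time point with buffer alone, because RhoA-GTP also decays without added enzyme.
5. Add the beads last, then compare bound-to-input ratios.

A dose-dependent decrease indicates activity. If only the trusted batch produces one, replace the new preparation.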